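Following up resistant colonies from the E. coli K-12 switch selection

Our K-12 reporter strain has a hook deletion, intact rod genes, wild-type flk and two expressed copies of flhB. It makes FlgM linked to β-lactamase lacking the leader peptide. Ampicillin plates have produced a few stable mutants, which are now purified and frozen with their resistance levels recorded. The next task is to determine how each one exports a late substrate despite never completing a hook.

1. Ask first whether the flagellum is involved. Inactivate fliP and measure resistance again. Doubling flhB hides the ordinary mutants, so rare bypasses become a large part of what grows.
2. Where resistance survives, sequence secY and look for a signal peptide gained by deletion upstream of the fusion. A normal reporter does not clear an isolate, because prl forms of SecY translocate leaderless proteins. They can make up roughly half of survivors without Flk, and possibly more here. That expectation rests on sparse Salmonella evidence, so tally your own.
3. Where resistance is lost, test linkage to flhBAE, fliE–fliR and the rod genes. Rod mutants are possible because this parent retains those genes.
4. Include fliP, fliQ and fliR when sequencing. Partial pore defects can allow switching with no structure to measure, apparently by slowing FliK. Known examples need Flk to be absent, so they are less likely in this strain. Reselect in a Δflk parent if you want them.
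5. Delete fliK in the flagellar isolates and interpret the result cautiously. Pore mutants need FliK, so dependence does not demonstrate a lengthened rod. Independence is a reason to check for loss of FlhB's cleaved domain.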